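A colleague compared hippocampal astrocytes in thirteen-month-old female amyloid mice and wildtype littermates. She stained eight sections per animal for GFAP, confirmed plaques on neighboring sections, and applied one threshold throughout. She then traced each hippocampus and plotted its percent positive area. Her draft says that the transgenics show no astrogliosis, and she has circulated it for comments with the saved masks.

The consistent threshold is good practice, but this plot cannot rule out astrogliosis. Dense GFAP around plaques can coexist with weakened staining elsewhere, leaving the hippocampal total level with wildtype or even beneath it.

The most useful revision is to filter her saved masks by object size. She should try a minimum of 1400 µm² in Analyze Particles, confirm on pilot images that it preserves visible clusters while discarding most separate astrocytes, and hold it constant. Summed surviving area as a percentage of summed region area gives each animal's clustered coverage. The unfiltered equivalent gives total coverage.

Both belong in the paper, broken down into dentate gyrus, cornu ammonis and stratum lacunosum-moleculare, because a layer can gain staining while the larger region loses it. If clustered coverage rises without a rise in the total, her conclusion should change to probable focal astrogliosis.

That outcome is not assured, as published findings vary. She should view the masks over the originals, revisit the settings if large wildtype networks survive, and see whether modest changes alter her answer.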